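Dear student,

A treatment can end all life in a tissue and still leave the thing we measure in place. People assaying drugs in rat eyes tend to avoid formalin for fear of losing the drug. Yet pigmented eyes keep most of it through brief fixation, though nobody has established why. Albino eyes keep less, so retention has to be tested case by case.

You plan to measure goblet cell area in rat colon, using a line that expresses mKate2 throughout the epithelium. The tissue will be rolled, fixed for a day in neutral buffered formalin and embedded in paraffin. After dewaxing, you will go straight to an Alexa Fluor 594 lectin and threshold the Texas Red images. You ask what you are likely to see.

Your reporter, like that drug, enters the fixative with the tissue and may well come out with it. The parallel says nothing about solvents or hot wax, and the pharmacologist welcomes a survival that you would not. Still, I suspect that you will see whole epithelial cells glowing between the goblets, and report far too much mucus.

My grounds are that in mouse airway, mKate2 can stay fluorescent through the entire paraffin routine, without antibodies or retrieval, and your filters collect it together with Alexa Fluor 594. To settle it for rat colon, photograph DAPI-only sections from a carrier and a non-carrier with the same settings. If the carrier's epithelium is brighter, buy the lectin with Alexa Fluor 647, and make sure that unstained carrier tissue scores close to zero in that channel.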